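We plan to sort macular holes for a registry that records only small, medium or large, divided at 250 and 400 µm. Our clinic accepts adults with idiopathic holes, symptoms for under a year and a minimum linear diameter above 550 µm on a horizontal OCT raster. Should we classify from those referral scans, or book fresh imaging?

You would be measuring along one fixed direction, which understates the widest span of any oval lying at an angle. A macular hole's minimum linear diameter is the narrowest gap in its widest meridian, usually an oblique or vertical one. Standard horizontal rasters therefore read roughly 50 µm low, and holes just under a cutoff often belong above it.

For that to change a label, however, there must be a higher group to move into. Your holes may well be wider than recorded, but your admission rule already puts them far inside the top group. Use the referral scans and enter them all as large.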